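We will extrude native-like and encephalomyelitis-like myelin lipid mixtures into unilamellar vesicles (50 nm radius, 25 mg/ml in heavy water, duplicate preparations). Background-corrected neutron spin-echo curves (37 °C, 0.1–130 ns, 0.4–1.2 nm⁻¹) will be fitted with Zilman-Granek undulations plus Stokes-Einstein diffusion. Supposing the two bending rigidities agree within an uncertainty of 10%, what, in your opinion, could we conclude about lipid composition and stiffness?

Spin-echo records both membrane undulation and movement of the whole vesicle, so the comparison depends on separating them. For a 50 nm radius in heavy water at 37 °C, the diffusion coefficient is roughly 5 × 10⁻¹² m²/s. This contributes appreciably to the decay within 130 ns, and the fit rightly includes it.

At 25 mg/ml, the vesicles and their enclosed water occupy roughly a tenth of the sample, so Stokes-Einstein may somewhat overestimate their diffusion. To conceal a stiffness difference, though, that error would have to differ between mixtures and happen to cancel it. With radius, concentration, solvent and temperature matched, it should shift both fitted values similarly. The choice of Zilman-Granek prefactor likewise affects absolute rigidities but cancels in their ratio.

You could therefore conclude that the change from native-like to encephalomyelitis-like composition does not measurably alter the bending rigidity of these protein-free bilayers at 37 °C. A large stiffening or softening would be excluded, while a difference around the size of your 10% uncertainty would remain possible.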